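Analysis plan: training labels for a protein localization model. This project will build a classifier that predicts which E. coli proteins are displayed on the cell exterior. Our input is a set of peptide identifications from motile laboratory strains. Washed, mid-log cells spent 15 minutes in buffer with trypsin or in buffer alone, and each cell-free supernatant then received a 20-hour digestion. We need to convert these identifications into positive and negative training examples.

Labels will not be assigned by subtracting the buffer list from the trypsin list. That rule assumes secreted proteins reach both lists equally. In fact, soluble exported proteins such as FlgM can be detected only after protease treatment, despite full digestion of the control. Subtraction would therefore teach the model to call secreted proteins surface proteins.

1. Before comparing treatments, we will annotate every hit as surface-anchored, secreted or cytoplasmic using curated evidence.
2. Secreted hits confined to trypsin samples will be marked "protease-dependent recovery" and withheld from the positive set. Hits of unknown location will remain unlabeled.
3. Positive labels will require independent evidence of attachment and exposure.
4. Ribosomal proteins and elongation factor Tu will indicate lysis for each strain and treatment, and we will check whether secreted hits follow them.
5. Missing peptides will never justify a negative label, because exposed domains can resist cleavage.

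The expectation for E. coli is inferred from limited Salmonella evidence. We will check it by inspecting FlgM in our own paired samples.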